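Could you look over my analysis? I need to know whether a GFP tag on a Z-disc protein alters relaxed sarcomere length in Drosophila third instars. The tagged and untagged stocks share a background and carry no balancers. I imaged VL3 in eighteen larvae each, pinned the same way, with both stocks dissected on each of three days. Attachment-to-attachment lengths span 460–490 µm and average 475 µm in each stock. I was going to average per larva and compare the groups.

Your plan is sound. Such comparisons go wrong when one genotype is smaller, because sarcomeres lengthen with growth even within the third instar. The remedy then is to compare the same muscle inside a common fibre-length window, such as 400–500 µm. Your VL3 fibres already share a narrow range and the same mean, so there is no size gap to correct. Your stocks also lack TM6B, whose Tubby marker shortens sarcomeres. Use all the larvae, as follows.

1. Code the image names so that you measure without knowing the stock. Reject only torn or visibly contracted fibres, by the same rule in both groups.
2. Draw a line along each fibre across a run of Z-discs, and divide its length by the number of intervals. Use a stain present in both stocks.
3. Average the fibres within each larva. They share an animal and a dissection, so your sample size is eighteen per group.
4. Plot those averages by stock and day, and fit `sarcomere_length ~ genotype + day`.
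5. Report the difference with its 95% confidence interval, and give the fibre lengths in your methods. Normal sarcomeres are about 8.5 µm, and real genetic effects can be just 1–1.5 µm. To call the tag harmless in this respect, your interval should exclude any change you would care about.

Findings on the size relationship differ among laboratories. You can look for it by plotting your existing sarcomere and fibre lengths, though so narrow a range may reveal little.

If the tag does change sarcomere length, measure crawling before saying it acts directly, since reduced contraction can lengthen sarcomeres. A myosin stain would then show whether the A-band has changed as well. Neither needs to hold up this analysis.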